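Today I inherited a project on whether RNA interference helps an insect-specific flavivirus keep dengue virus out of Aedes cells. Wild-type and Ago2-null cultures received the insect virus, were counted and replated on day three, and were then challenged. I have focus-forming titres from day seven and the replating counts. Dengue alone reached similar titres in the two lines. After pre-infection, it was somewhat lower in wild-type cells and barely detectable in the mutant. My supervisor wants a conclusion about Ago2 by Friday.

The usual move would be to compare fold reductions and declare Ago2 unnecessary, but that assumes the infected mutant stayed healthy. Cells lacking RNA interference can be badly injured by an otherwise benign virus, often starting around day three or four. My counts could predate that injury, and the dengue-only controls cannot reveal it. A dying culture would yield little dengue even if normal exclusion had vanished.

I will repeat the schedule in both lines with only the insect virus or mock inoculum, taking photographs and MTT readings through day seven. Relative viability is 100 × infected signal / that line's mock signal. I will show it next to log10(dengue-only titre / pre-infected titre), flagging titres near the detection limit.

Comparable health would make the genotype comparison usable. Poor mutant viability would send me back to wild-type cells as the main model, with recovered, persistently infected cultures as a supplement.

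On Friday I will say that Ago2's role is unresolved and that cell damage is the leading untested explanation for the mutant's stronger suppression.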